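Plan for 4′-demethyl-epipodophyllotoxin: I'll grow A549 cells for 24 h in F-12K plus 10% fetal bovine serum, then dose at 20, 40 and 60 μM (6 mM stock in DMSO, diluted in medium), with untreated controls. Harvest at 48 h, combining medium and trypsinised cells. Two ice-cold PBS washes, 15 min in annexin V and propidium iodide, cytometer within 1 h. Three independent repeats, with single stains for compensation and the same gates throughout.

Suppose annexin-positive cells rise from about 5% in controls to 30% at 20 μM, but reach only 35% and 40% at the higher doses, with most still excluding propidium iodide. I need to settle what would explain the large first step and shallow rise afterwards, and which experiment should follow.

Annexin binding with propidium iodide exclusion points to early apoptosis, and pooling floating and attached cells makes selective loss of dying cells an unlikely cause of the plateau. My doses carry 0.33%, 0.67% and 1% DMSO, which the controls lack. Could solvent explain the pattern? A549 cells generally tolerate 0.33%, so it won't account for a 25-point jump. At 1% it might contribute a few points, but that would only make the drug's true response flatter.

Podophyllotoxin relatives act on tubulin or topoisomerase II, and killing depends largely on cells passing through a vulnerable phase of the cycle. Once the target effect is nearly maximal, more drug adds little, and many cells remain arrested without becoming annexin-positive by 48 h.

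The likeliest explanation is drug-induced apoptosis that is already near its plateau at 20 μM. Next I'll run a dilution series from roughly 0.02 to 20 μM, retaining 60 μM as an anchor, with DMSO matched in every well including controls, and measure annexin staining and DNA content at 24, 48 and 72 h.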